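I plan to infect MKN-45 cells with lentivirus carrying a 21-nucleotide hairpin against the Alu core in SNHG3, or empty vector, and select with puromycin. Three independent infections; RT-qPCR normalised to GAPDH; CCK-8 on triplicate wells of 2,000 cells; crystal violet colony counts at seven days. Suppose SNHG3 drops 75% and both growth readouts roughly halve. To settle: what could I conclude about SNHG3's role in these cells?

The useful comparison is between the number of intended targets and the number of other RNAs this hairpin can recognize. Alu elements occur in over a million copies, make up about a tenth of the human genome, and lie in the untranslated regions of roughly a thousand or more messenger RNAs, as well as in many noncoding RNAs. Copies typically differ from their consensus by about 10%. As a rough estimate, a consensus-like 21-mer therefore matches about one copy in ten perfectly, since 0.9 to the power of 21 is 0.11, and many more with a single mismatch.

Even allowing for orientation and expression, that suggests tens to hundreds of cleavable transcript species alongside SNHG3. Their combined abundance probably exceeds that of SNHG3 considerably. Competition for the silencing machinery offers little protection, because the loaded complex turns over repeatedly and a 75% knockdown shows that it is active against this sequence. Only a guide spanning positions unusually specific to the SNHG3 copy would escape the problem, and that cannot be assumed for the Alu core.

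Little collateral damage is needed to explain the phenotype. Halving cell yield over five to seven divisions takes only a 15–20% reduction in growth rate, which partial loss of a few growth-related transcripts could readily produce. Empty vector does not control for this, repeated infections reproduce it, and both growth assays report it equally. The qPCR establishes only that SNHG3 is among the affected RNAs.

The supportable conclusion is that this hairpin lowers SNHG3 and impairs MKN-45 growth. It would not establish that SNHG3 supports growth, because simultaneous silencing of other Alu-containing transcripts is likely. Attribution requires at least two hairpins against unique, nonrepetitive SNHG3 sequence, or promoter CRISPR interference, with a non-targeting control and ideally rescue by resistant SNHG3.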